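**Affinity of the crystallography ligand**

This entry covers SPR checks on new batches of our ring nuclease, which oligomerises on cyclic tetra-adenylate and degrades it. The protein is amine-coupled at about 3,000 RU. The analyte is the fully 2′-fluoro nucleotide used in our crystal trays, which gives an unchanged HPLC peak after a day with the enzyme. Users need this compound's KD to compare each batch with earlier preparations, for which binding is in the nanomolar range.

Use the standard kinetic analysis. Dense surfaces can mislead when this kind of enzyme is given a cleavable ligand: adjacent subunits assemble and cut it, and escaping products inflate the apparent off-rate and KD. That situation requires thinning the surface until the KD plateaus and checking against a stable analogue. Here the compound of interest is already stable with the enzyme, so cleavage contributes nothing and the usual surface is suitable.

1. **Calculate the expected response.** Use Rmax = immobilised RU × analyte mass/protein mass. This shows whether the small analyte will be detectable and gives a benchmark for the fraction of protein that still binds.
2. **Dilute the compound in running buffer.** Buffer mismatch causes refractive index jumps that can obscure a nucleotide's signal.
3. **Include a reference channel and blank cycles.** Subtracting both removes bulk effects and drift, which otherwise distort slow dissociation.
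4. **Run a single-cycle series.** Begin with threefold increments from 0.1 to about 200 nM, injecting for 120 s each and finishing with 600 s of dissociation. This avoids regenerating the protein between concentrations. Extend the last phase if too little decay is visible.
5. **Fit a 1:1 model and calculate KD = koff/kon.** The decay represents release of intact compound, so the rates have their normal meaning.
6. **Apply routine quality checks.** Inspect the residuals and repeat at another flow rate. Mass transport and avidity can affect stable analytes too, and warrant attention if the curves depend on flow or show extra phases.
7. **Replicate and record the result.** Enter the KD without adjustment, along with batch, loading, buffer and temperature, so that preparations can be compared fairly. Label it as the affinity of the fluorinated compound, because the modification may affect binding.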